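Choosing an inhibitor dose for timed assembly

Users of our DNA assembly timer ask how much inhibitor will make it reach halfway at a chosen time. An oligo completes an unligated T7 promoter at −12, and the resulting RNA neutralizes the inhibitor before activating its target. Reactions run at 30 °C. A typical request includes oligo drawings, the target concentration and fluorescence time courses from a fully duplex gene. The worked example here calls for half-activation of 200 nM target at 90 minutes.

1. Identify the strand that the activator completes, because this sets the RNA supply behind the whole calculation. A template nick at −12 behaves much like an intact promoter. A non-template nick roughly doubles response times, so a dose based on the duplex gene would make that timer run very late.

2. Use the fast layout unless you need a deliberate delay. Make one non-template oligo span the docking arm, promoter and transcribed region. Have the template oligo cover the transcribed region and promoter through its 3′ end at −12. Keeping the template whole and splitting its partner, though intuitive, gives the slow layout.

3. Add at least equimolar activator. It must supply the missing promoter bases and pair stably with the arm so that every gene can turn on.

4. Run both layouts with intact and activator-free controls, holding transcript and enzyme batch constant. This isolates the strand effect and reveals leak. The expected ratio comes from sparse, indirect evidence, and a template nick may still have some cost.

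5. Record onset and half-response times across 1–4 U/µL polymerase and up to about 100 nM DNA. Expect the penalty to persist at lower concentrations. Obtain the lag and RNA production rate from early traces with a calibrated direct reporter, since saturated endpoints conceal rates.

6. Calculate the dose. Half-response time is approximately lag + (free inhibitor + half the target concentration) / rate, so free inhibitor = rate × (desired time − lag) − half the target concentration. Assuming a 10-minute lag and 5 nM/min, the example needs 300 nM. At half that rate it needs only 100 nM, and using 300 nM would postpone the midpoint to 170 minutes.

7. Verify the dose with a full time course, because the formula assumes steady transcription and rapid one-to-one binding. Recalibrate after changing the nick position, temperature, promoter variant or polymerase.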